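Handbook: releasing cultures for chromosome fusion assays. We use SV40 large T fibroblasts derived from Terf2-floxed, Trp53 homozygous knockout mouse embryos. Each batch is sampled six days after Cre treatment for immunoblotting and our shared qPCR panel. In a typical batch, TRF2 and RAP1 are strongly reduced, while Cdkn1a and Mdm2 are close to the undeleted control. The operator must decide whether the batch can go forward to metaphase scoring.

1. Read the genotype first, because it sets the expectation. When large T is the only restraint on p53, prolonged telomere uncapping can still induce p53 targets, and a flat panel deserves investigation. This line lacks both copies of Trp53, so there is no p53 for the damage to activate.
2. Accept level Cdkn1a and Mdm2 as the expected result. They do not suggest failed deletion here, and there is no reason to repeat Cre treatment or order pathway analysis. An occasional rise in Cdkn1a alone is also compatible with the genotype, since other regulators control it.
3. Judge deletion from the immunoblot. Compare TRF2 and RAP1 with the undeleted sample at equal loading. RAP1 depends on TRF2 for its stability, so a fall in both supports successful deletion.
4. Release the batch and score spreads alongside undeleted controls, which give the background fusion rate.
5. Record the cells as p53-null, so that later readers can see why the panel was flat.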